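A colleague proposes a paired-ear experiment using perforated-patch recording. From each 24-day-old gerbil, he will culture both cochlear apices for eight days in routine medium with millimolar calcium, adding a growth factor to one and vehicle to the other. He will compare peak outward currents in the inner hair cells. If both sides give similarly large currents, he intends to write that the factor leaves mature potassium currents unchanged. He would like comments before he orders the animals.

The pairing gives a valid comparison, but it would be a comparison between regressing cells. Apical inner hair cells from gerbils of this age lose fast BK current by about day 5 in such medium. They remain recordable on day 8, and their large, slow outward current makes the peak look reassuring. Perforated patch cannot help, because the loss occurs in the incubator. His vehicle ear would have no BK current left against which to detect a harmful effect.

I recommend these changes.

1. Add acutely dissected apices. Without them, he cannot tell whether either ear is mature.
2. Culture both ears at about 40 µM calcium, using 2.2 mM HEDTA in DMEM/F12 with 10 mM HEPES, 2% serum and 10 µg/ml ampicillin. Keep each on a collagen-coated coverslip in 100–150 µl at 37 °C. This relieves the suppression of the resting transducer current, which helps sustain BK current, and so keeps BK current longer.
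3. Keep some untreated explants in routine medium for the same eight days, to show how much the change achieves.
4. Replace peak current with the current near −25 mV at 1.0 ms. Make sure that access through the perforated patch is good enough to resolve so early a point.
5. Use hyperpolarising steps from −64 mV to look for the immature rectifier I_K1. It can reach roughly 100 pA by day 8 in ordinary medium, though the evidence is slimmer, and low calcium has not been shown to prevent it.
6. Check that the tissue stays attached, as low calcium may weaken adhesion. The fallback is 40 mM potassium with 1.3 mM calcium, which preserves BK current less well.

Retention may not last indefinitely. He should make a claim about mature currents only if the vehicle ears still match acute tissue, and shorten the exposure if they do not.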